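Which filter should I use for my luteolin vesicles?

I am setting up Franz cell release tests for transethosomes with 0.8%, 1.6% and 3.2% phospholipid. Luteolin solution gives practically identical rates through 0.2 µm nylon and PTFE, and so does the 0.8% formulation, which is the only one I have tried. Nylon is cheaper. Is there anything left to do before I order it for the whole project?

Yes, test the other two, particularly the 3.2%. Agreement for solution and lean vesicles can disappear at higher lipid content, where association with a filter may slow transfer enough to reverse your ranking. Picking the filter with the biggest solution-to-vesicle difference would reward that very error.

Put every formulation, plus equally concentrated luteolin in the same solvent, on both filters after soaking them in receptor medium. Collect about eight hours of data from roughly six cells per pairing. Correct cumulative release for sampling and plot it against the square root of time. The linear slope is your rate, and squaring the horizontal intercept gives your lag. Afterwards, chop each filter, sonicate it for 15 minutes in ethanol and measure retained luteolin.

Now compare the between-filter rate ratios and their confidence intervals. A drift with lipid content beyond scatter means that a filter matters. Drop one that combines lower rates, longer lags and more retention. There are no established universal thresholds, and faster need not mean truer, so also check whether lipid reaches the receptor.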